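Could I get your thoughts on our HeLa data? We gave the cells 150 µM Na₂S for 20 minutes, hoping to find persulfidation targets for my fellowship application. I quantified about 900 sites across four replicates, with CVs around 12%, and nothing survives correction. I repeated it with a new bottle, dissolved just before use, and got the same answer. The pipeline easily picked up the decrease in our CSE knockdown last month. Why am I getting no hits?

My best bet is that Na₂S is barely changing persulfidation at the time you harvest. A brief pulse can leave almost no sites measurably increased, even where polysulfide raises most of them. Your CVs are good, the knockdown shows that the assay detects real changes, and the new bottle argues against degraded stock. Responses to sulfide salts vary between labs, though, and an hour or more can raise total persulfidation in some cells, so check this in yours.

Sulfide cannot directly persulfidate a reduced thiol. It needs an oxidized cysteine, such as a sulfenic acid or disulfide, or must first be oxidized to a reactive sulfur species. Unstressed cells offer few such targets, and fresh Na₂S contains little of the polysulfide responsible for many donor effects. Timing is the next suspect, since H₂S escapes from open dishes within minutes, while thioredoxin and glutathione remove the persulfides that do form.

Before growing more cells, inspect your uncorrected ratios. Median normalization of enriched samples can erase a broad increase, so normalize to input or a spike-in. An excess of small p-values would suggest modest effects and limited power, in which case try limma with more replicates. A flat p-value histogram and raw ratios near 1 point to no measurable response.

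Next, I'd run a small pilot with vehicle, your Na₂S dose at 2, 5, 20 and 60 minutes, and 50 and 150 µM Na₂S₄ for 10 minutes. Use serum-free, HEPES-buffered medium, keep control plates away from the sulfide, check viability, and quench immediately. Include polysulfide-treated lysate as a positive control, and check total persulfidation on a gel alongside. An earlier or later Na₂S response implicates timing, a response to polysulfide but not Na₂S implicates the chemistry, and a response only in lysate suggests poor delivery or rapid reversal. Take the mildest effective condition into four replicates. If you need sulfide itself, try the slow donor GYY4137 at 1 mM for four hours, or a brief pulse of about 100 µM H₂O₂ before Na₂S, with a peroxide-only control.

For the fellowship, you may already have your best candidates. Sites that fell after CSE knockdown, corrected for protein abundance, reflect endogenous regulation. Restoring a few with polysulfide or CSE re-expression would make stronger preliminary data than a donor list alone.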